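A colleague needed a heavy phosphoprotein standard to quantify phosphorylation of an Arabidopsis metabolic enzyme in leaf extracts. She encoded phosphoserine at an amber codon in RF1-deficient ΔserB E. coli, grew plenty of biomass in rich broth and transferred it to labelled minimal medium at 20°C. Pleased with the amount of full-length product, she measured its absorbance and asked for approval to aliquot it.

Approval should wait, because absorbance counts every chain. Without RF1, near-cognate tRNAs fill the amber position with ordinary amino acids, and her procedure may leave only a tenth phosphorylated. She should seed complete labelled medium directly with a hundredth volume of starter, induce near OD600 0.7 and express at 37°C, cooling towards 25°C only for solubility. Even then, she should expect 10–20% unmodified material, an estimate that may not hold for her site. Either batch needs Phos-tag quantification and mass spectrometry before she assigns a phosphoprotein concentration.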